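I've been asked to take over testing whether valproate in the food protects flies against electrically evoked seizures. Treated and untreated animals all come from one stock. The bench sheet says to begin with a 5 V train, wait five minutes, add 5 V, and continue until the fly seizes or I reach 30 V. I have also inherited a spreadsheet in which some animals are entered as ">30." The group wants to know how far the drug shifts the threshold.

Can I trust ">30"? Those animals got weak shocks first, which can apparently block later seizures even after five minutes. That protection seems to vary with genotype. The evidence is thin, and whether a drug alters it is something I must test.

I'll randomly divide fresh flies on each food between the old ladder and one beginning comfortably above where responders usually seize, perhaps 20 V, with the same ceiling. Then I'll compare proportions seizing. Fixed thresholds predict matching proportions across ladders. If the drug's advantage vanishes with the higher opening shock, I shouldn't report a threshold shift.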